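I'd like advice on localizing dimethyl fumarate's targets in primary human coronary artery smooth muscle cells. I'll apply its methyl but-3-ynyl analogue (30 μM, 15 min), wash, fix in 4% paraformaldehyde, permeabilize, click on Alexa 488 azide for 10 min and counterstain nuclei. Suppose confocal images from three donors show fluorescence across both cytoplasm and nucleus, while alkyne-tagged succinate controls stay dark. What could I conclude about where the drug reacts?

The signal depends on an alkyne remaining attached to something that survives washing, fixation and permeabilization. Free probe and small glutathione conjugates should largely wash out, leaving mainly protein adducts. Succinate lacks fumarate's electrophilic double bond, so its darkness argues against nonspecific dye binding or simple ester retention and points to Michael addition, chiefly at cysteines.

One concern is that replacing methyl with butynyl could redirect the compound to different proteins. The change adds three carbons and some lipophilicity, which could alter uptake and preferences for individual binding pockets. However, the reactive fumarate diester is preserved, and its labelling is driven largely by thiol accessibility and reactivity. To overturn a result this broad, the tag would have to create reactivity throughout a compartment that the parent drug leaves untouched. That is unlikely for two small, neutral, membrane-permeant molecules, although it would matter more when naming individual targets.

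A second concern is that fluorescence records where adducts are at fixation, which need not be where they formed. Soluble proteins can cross the nuclear envelope within 15 minutes. Yet explaining all the nuclear signal this way would require the probe to spare nuclear thiols, despite having ready access to them. Redistribution could shift the relative brightness but is unlikely to create the overall pattern.

The reasonable conclusion is that the analogue, and very probably dimethyl fumarate itself, reacts covalently with proteins in both the cytoplasm and the nucleus of these cells within 15 minutes, provided the nuclear signal lies in optical sections through the counterstained nuclei. The images do not identify those proteins or show which adducts cause the drug's effects. Reduced labelling after pretreatment with untagged dimethyl fumarate would further support shared sites.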